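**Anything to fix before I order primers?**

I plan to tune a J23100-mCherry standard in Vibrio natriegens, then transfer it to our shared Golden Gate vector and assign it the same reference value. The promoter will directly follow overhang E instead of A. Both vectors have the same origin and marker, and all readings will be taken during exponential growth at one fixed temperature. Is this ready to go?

**Best answer**

Growth phase is the familiar hazard in such a fast grower, but you've standardised that.

I'd question reusing a value after altering the DNA that borders a minimal promoter. Bordering bases can help set transcription, probably through extra contacts with polymerase. If your new overhang weakens the standard, everything normalised to it will look too strong.

In E. coli, that four-base change from A to E costs J23100 about 12.5-fold. It isn't established for your host, so measure both versions side by side before assigning the value. If they differ, retain the A junction. Where the vector forbids this, don't count on a spacer designed to do nothing. Put 36 random bases between the worse junction and the promoter, screen roughly 190 clones against the original level, and retest and sequence the matches. Then check the winner behind both junctions, where a successful spacer should give similar readings.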